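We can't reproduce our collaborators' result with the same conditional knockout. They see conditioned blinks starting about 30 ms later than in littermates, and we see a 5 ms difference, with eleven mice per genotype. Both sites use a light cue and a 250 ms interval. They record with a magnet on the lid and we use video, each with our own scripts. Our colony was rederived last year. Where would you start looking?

I would start with how the two sites define a response and its onset. If knockouts make smaller or slower-rising blinks, a fixed threshold is crossed later even when movement begins at the same time, so one script could report 30 ms where another reports 5. A cutoff such as 10% closure also admits small, randomly timed movements, which form more of a poor learner's responses and can delay mean onset however well it is estimated.

1. Compare the confidence intervals first. With eleven mice per genotype, the estimates may be compatible, and first reports often overestimate an effect. Test the genotype by site interaction, with mouse as the unit.

2. Swap raw traces and run both scripts on both datasets. If the difference follows the script, agree on thresholds, smoothing, startle exclusion and handling of partly closed eyes. Also overlay each genotype's cue-only responses, scaled to their peaks. Scaling removes a delay caused by size alone but leaves random movements in, so plot amplitude against latency too. If knockouts blink more weakly, include each trial's amplitude in the main timing model, provided the sizes overlap, and compare with the unadjusted result. A delay that persists among large blinks of similar size supports a real deficit.

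3. If the difference follows the dataset, record a few mice of each genotype with magnet and video together. Magnet output can be nonlinear with lid position, and video can miss the first small movement. Use at least 200 frames per second. A constant lag would cancel between genotypes, so look for errors that depend on blink size.

4. Compare the protocols in detail, especially which training days were analyzed, since slower learning can look like a timing deficit that later vanishes. Match light intensity, puff strength at the eye, age and freedom to run.

5. Check the rederived colony, starting now because it takes longest. Confirm loss of the protein in the target cells, which routine genotyping cannot show. Test ear DNA for the deleted allele too, since germline recombination can leave supposed controls missing a copy. Compare background strain and which parent carries Cre, and rebreed from verified founders if necessary.

If none of this explains it, exchange mice and run both colonies on one rig, blind to genotype and powered for an effect nearer 15 to 20 ms. That will separate a colony difference from a site difference.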